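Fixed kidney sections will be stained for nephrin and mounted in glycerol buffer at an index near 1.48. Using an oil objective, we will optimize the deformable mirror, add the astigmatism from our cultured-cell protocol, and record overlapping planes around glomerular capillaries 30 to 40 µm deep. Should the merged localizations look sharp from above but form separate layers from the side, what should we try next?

The step to revisit is the setting borrowed from thin specimens. A shape-based height signal depends on everything the light passes through. As the path lengthens, aberrations beyond the corrector's reach can drain that signal while the image still looks well focused.

Separate layers are what this produces in brain slices, where leftover higher-order spherical aberration reduces ellipticity and squeezes each plane's z values together. The same cause is plausible in kidney, and could make a continuous capillary wall look interrupted. More closely spaced planes might hide the gaps, and a fresh calibration might stretch the layers, but neither would recover axial sensitivity. Test the explanation, and then try raising the astigmatism according to depth.

1. Move the stage by known amounts at a deep site. After scaling for focal shift, reported movements that are too small would point to weak encoding.
2. Record a reference curve of spot width difference against z near the coverslip.
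3. Simulate the point spread function from 30 to 40 µm, keeping the orders your mirror cannot remove.
4. Choose, for each depth, the amplitude that best reproduces the reference, and add it after optimizing the mirror.
5. Repeat the stage test and the stack. If the diagnosis is right, the movements should agree and the layers should join.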